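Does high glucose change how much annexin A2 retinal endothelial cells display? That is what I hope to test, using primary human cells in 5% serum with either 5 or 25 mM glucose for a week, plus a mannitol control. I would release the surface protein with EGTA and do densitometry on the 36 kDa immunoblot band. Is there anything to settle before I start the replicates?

Establish whether that band represents the whole surface pool, or a change in cleavage could pass for a change in display. Probe eluates from each condition with a C-terminal antibody, alongside lysate taken right after elution.

If you see a smaller form, don't screen inhibitors only singly. In serum-grown HUV-EC-C cultures, a chymostatin-sensitive protease and a second enzyme, likely plasmin, make overlapping fragments at roughly 33 kDa. Inhibiting one leaves the other cutting. Following an EGTA strip, a day in 2% serum with both blocked preserves almost all the surface protein at 36 kDa, but sends more annexin A2 into the medium and increases one fragment there.

Your cells are different, unstripped and in more serum, so that recipe is only a candidate. For the final 24 hours, compare nothing added, 30 µM chymostatin, 0.66 µM α2-antiplasmin, and the two combined. Examine surface and medium samples for band position and sharpness as well as strength.

Start your replicates with the simplest option that removes surface fragments in all groups without release distorting the glucose comparison.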